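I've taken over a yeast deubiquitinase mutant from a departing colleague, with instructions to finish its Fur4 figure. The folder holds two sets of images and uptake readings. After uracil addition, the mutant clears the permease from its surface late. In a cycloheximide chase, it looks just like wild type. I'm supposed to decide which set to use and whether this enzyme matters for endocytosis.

I think I need both sets. Uracil allows internalized Fur4 to come back, whereas cycloheximide suppresses that route. Choosing only the chase could hide a sorting defect, and choosing only uracil would make me blame entry. Together they suggest extra recycling, the pattern expected when Ubp2 is missing.

I'll replot the chase as log percent starting uptake versus time, out to two hours. Parallel lines would argue against a substantial internalization defect, though I couldn't dismiss a slight one. A flatter mutant line would change my mind. I'll repeat it beside cultures given 40 µg/ml uracil.

My argument depends on a block with narrow evidence and no known mechanism, so I want to see it myself. I'll give vps37Δ cells carrying GAL-driven Fur4-GFP a 90-minute induction, a 20-minute glucose shutoff and an hour of carbon starvation. Over the next hour, glucose alone should restore rims and uptake, while glucose with 0.1 mg/ml cycloheximide should not.

I'm also comparing different triggers. Before proposing faulty multivesicular body sorting, I want normal Fur4 ubiquitination at the surface and no added 5-fluorouracil sensitivity when this mutation is combined with an ESCRT deletion.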